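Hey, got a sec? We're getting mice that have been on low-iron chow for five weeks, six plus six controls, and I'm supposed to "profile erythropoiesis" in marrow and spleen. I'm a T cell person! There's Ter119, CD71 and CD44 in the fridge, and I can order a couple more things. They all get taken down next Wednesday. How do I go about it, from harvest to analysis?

Your three antibodies cover the staging. Add a viability dye, Fc block and CD45, CD11b and Gr-1 in one dump color, and practice on a spare mouse before Wednesday.

1. Collect EDTA blood for a CBC and reticulocytes, weigh mice and spleens, and freeze serum and liver for iron measurements. Alternate between groups.
2. Flush one femur and mash the spleen through 70 µm strainers into cold PBS with 2% FBS and 2 mM EDTA, then count. Skip your usual ACK lysis, which damages erythroblasts.
3. Block two million cells, stain for 30 minutes on ice, starting around 1:200, wash and run unfixed. Collect at least 200,000 events, with the threshold low enough to retain red cells.
4. Gate live, dump-negative singlets. Proerythroblasts are Ter119-intermediate and CD44-high. Within Ter119-high cells, falling CD44 and forward scatter distinguish basophilic, polychromatic and orthochromatic erythroblasts, then reticulocytes and red cells.
5. Report stage frequencies and numbers per femur and spleen, making sure your counts and flow denominator treat red cells alike.

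If CD44 separates poorly, CD71 versus forward scatter gives coarser stages. Iron deficiency raises CD71, though, so it's better used as a readout. The cells also shrink, so check that your gates follow the clusters. Expect microcytosis and, if the mice are anemic, more splenic erythroblasts.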